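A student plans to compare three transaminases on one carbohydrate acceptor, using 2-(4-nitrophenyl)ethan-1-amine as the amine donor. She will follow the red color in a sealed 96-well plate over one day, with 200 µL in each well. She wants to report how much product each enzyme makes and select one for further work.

Question 1. How should she incubate and read the plate?

She should shake it at 37 °C and 600 rpm with its clear adhesive seal facing downward. The red precipitate accumulates there in a transparent layer. At each time point, she turns the plate upright, averages nine positions per well at 440 nm, and inverts it again.

Question 2. A classmate advises resuspending the wells and replacing the stained seal. Why should she refuse?

The stain is the signal. A new seal would carry none of the color collected so far, and she would underestimate the product. Every reading must pass through the original film.

Question 3. How does she get from absorbance to a choice of enzyme?

She reacts 0.1–1.0 mM pyruvate standards to completion over 24 hours under identical conditions. Absorbance is about linear over this interval, so she subtracts blanks and interpolates within it. Gelling can keep color off the film, so for viscous samples she compares rinsed film and liquid on a spare plate. Much more color in the liquid than the standards leave calls for calibration in that matrix and a direct yield measurement. With the appropriate curve, she selects the enzyme that makes the most product.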